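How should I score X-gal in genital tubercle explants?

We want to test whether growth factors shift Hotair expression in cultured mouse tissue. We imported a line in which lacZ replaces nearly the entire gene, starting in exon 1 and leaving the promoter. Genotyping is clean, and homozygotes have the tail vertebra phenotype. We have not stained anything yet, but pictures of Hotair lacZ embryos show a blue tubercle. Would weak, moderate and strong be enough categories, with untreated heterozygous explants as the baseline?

Add "no specific staining", because that is the likeliest result even in untreated explants. Your design matches the Hotair allele that works as a knockout but fails as a reporter. Faithful tubercle staining belongs to a smaller replacement starting in exon 2. Both alter the tail vertebrae, so your phenotype offers no reassurance, and neither does the retained promoter.

Here is what I would do before starting cultures.

1. Confirm your breakpoints, then find out which allele produced those pictures. A single paper can contain several lines under similar names.

2. Stain about five heterozygous embryos near day 12.5 for up to 24 hours. Process wild-type littermates for background and a proven lacZ line to show that the reagents work. Hold off on the scoring sheet until you have seen them.

3. Look for Hotair RNA in wild types of the same stage. If it is present and the positive control stains, blank heterozygotes point to the allele. If the RNA is absent too, try another age or inducing condition.

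4. If the allele is silent, read out your treatments by in situ hybridization on wild-type explants, or obtain the exon 2 reporter and check it against the RNA in culture. Otherwise, you could mistake uniformly white explants for a lack of response. Keep your current mice for loss-of-function work.

5. If you build a reporter yourself, preserve exon 1 and intron 1, and give lacZ its own start codon and Kozak consensus. That layout is also preferable when a neighbor may share the promoter. The remaining RNA could retain function, so compare its phenotype with the full deletion before calling it a null.

Do not extend this to every lncRNA line. Direct evidence of failure comes from this one locus, and the proposed cause, loss of regulatory or splicing elements, is untested. Many exon 1 reporters work, and any that already matches its RNA can be used as it is.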